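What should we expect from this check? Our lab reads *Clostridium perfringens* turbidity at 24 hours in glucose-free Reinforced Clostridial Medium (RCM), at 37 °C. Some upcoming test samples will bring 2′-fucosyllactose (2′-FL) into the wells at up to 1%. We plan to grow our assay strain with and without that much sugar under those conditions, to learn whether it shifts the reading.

You are comparing growth against a single background, which can make an organism seem to lack an ability that it shows elsewhere. That may well happen in your wells. For reasons still unknown, *C. perfringens* can get no visible boost from 2′-FL in RCM even though it consumes the sugar in yeast-Casitone medium.

This becomes an error only when someone turns the result into a statement about what the strain can use. Your question is whether a reading in RCM moves, and consumption in another broth cannot change that answer.

I would expect little or no shift, though the evidence is thin enough that your own strain is worth measuring. Run the comparison in RCM as planned, judge the difference against replicate variation, and report it as the effect of 1% 2′-FL on your 24-hour reading.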